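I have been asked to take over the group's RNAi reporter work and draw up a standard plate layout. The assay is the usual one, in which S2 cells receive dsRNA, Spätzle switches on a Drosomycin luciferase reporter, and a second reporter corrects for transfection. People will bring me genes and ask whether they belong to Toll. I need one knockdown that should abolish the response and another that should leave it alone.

My instinct is to pick Relish as the harmless one, since textbooks put it under Imd. But with these cells, this ligand and this promoter, losing either Relish or Dorsal removes most induction, even though the upstream Imd components tested are unnecessary. Relish cannot separate the pathways for me.

I'll ask that question higher up, using MyD88 dsRNA to block the response and Imd dsRNA to spare it. Not every lab sees the same Relish requirement, so before fixing the layout I'll run all four knockdowns beside GFP dsRNA wells with and without Spätzle.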